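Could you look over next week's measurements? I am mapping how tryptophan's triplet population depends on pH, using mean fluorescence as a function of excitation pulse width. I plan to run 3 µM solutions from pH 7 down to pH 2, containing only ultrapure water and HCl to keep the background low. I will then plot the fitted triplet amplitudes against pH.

Put 40 mM HEPES in every sample before adjusting the pH, including those far too acidic for its normal range. Otherwise, your plot may show a false loss of triplet at the acidic end. There, unbuffered tryptophan gains fluorescence across roughly 0.5–10 µs, opposing the decay you intend to fit. Slow, light-driven proton transfer is the probable cause, and buffer seems to accelerate its reversal. Start with a 0–40 mM series at pH 2 and maximum irradiance, checking that the gain disappears and the curves converge. Then run your pH scan.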